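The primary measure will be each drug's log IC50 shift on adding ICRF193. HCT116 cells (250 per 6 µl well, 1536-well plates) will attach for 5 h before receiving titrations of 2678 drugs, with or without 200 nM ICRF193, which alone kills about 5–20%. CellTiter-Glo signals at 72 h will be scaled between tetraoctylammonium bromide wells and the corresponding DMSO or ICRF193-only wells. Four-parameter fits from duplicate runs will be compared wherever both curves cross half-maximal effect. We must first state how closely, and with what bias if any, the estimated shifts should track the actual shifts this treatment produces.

Each arm is scaled to its own baseline, so the 5–20% killing by ICRF193 alone divides out. A drug that acts independently of ICRF193 should give the same normalised curve in both arms and a shift near zero.

We considered whether 200 nM ICRF193 in such small wells might be too insensitive to reveal potentiation. A higher dose might produce different shifts, but our target is the shift at this dose, and a small true shift reported as small is an accurate result. The low dose also preserves at least 80% of the signal window. Seeding 250 cells contributes roughly 6% counting variation per well, and after 72 h of growth there will be ample ATP to measure. Both arms share the format, so it should add scatter without favouring either, and fitting a whole titration averages some of that scatter away.

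Requiring both curves to cross half-maximal effect keeps the IC50s within the tested range, and our conclusions will apply to those drugs. Agreement between duplicate runs will give the actual precision, which will be poorest for shallow curves.

We therefore expect the estimated shifts to track the actual shifts closely, with no material bias in either direction. As a rough estimate, errors should be 0.1–0.2 log units for well-defined curves, so shifts of threefold or more should be clear, while those around 1.5-fold will be hard to distinguish from noise.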